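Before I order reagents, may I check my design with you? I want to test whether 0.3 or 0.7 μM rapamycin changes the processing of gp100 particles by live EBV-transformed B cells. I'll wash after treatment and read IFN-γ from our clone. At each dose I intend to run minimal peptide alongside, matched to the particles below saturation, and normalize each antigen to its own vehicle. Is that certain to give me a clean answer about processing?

Run the matched peptide at every dose, as you propose, and compare the two normalized responses directly. Add a particle uptake measurement, because a change in how much antigen enters could also separate them.

The design exposes suppression, but it neither removes it nor guarantees a verdict on processing. Expect both responses to drop despite your washes, even if the cells look normal in early viability and MHC-I checks. The drug probably suppresses something both antigens depend on, and processing could also shift either way. Without peptide, you could easily assign the whole drop to processing.

Begin with a small peptide-only pilot of drug against vehicle, using your usual wash, to see how much signal remains. In the full experiment, calculate drug ÷ vehicle for each antigen and test the difference between those ratios across independent runs. Finding one decrease significant and the other nonsignificant is not that test.

If the ratios are indistinguishable, report that you detected no separate effect on processing. If they differ beyond what uptake explains, call it a possible processing effect and follow it up.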